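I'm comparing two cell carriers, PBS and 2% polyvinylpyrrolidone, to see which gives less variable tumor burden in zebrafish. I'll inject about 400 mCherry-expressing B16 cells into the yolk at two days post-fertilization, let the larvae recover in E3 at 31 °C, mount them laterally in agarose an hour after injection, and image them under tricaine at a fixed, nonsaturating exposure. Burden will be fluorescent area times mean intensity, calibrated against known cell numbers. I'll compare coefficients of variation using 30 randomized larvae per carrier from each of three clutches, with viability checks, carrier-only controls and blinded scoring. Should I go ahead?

An hour after injection, the cells will have had almost no time to divide, compete for nutrients or be cleared, so your readout is essentially how consistently each carrier delivers them. That suits the question, since delivery is where a carrier should matter most. Waiting several days would add growth and host variation, and would make 31 °C a greater concern for mouse cells.

Time in the needle is likely to matter more. Cells settle and clump in PBS, so successive shots can drift from the intended 400, while the more viscous PVP should slow that process. This is the effect you want to measure, so I wouldn't engineer it away. Random sampling of 400 cells contributes only about 5% variation, probably well below the injection scatter. One bad needle could mimic a carrier effect in a single session, but is unlikely to favor the same carrier across all three clutches.

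The optics could mislead if PVP kept cells in a tighter mass, particularly as B16 melanin absorbs light. However, area times mean intensity is total fluorescence, which is fairly insensitive to spreading, and your calibration should reveal serious flattening of signal around this dose. I can't exclude some attenuation with depth, but expect it to be modest for so small a graft in consistently mounted larvae. Yolk autofluorescence is relatively weak in the red channel and is covered by your carrier-only controls, while the viability checks address a carrier that delivers evenly but damages cells.

Coefficients of variation are noisier than means, so ninety larvae per carrier should resolve a substantial difference but may miss a slight one. A slight one would hardly dictate your choice of carrier anyway.

Yes, go ahead as designed. The result should tell you which carrier gives the more reproducible starting burden.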